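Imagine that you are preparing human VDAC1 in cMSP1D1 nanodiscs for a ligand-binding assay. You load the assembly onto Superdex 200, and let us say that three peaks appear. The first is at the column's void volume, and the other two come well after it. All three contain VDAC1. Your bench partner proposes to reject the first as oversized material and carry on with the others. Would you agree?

You should agree. Now, some of you will remember that this protein can fool us on a sizing column. Assemble refolded VDAC1 with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, run it in 100 mM salt, and the discs with two barrels come off behind those with one. They land roughly where you would find the mostly single-barrel discs made with the smaller scaffold, cMSP1D1ΔH5. That is why we count barrels, by cryo-EM for instance, when we need to know what a disc peak holds.

But look at where today's first peak sits. It is in the void. Material comes out there because it is too large to enter the pores of the resin. An individual disc of about 11 nm enters those pores whether it carries one barrel or two. Whatever makes those two kinds of disc trade places, it does not put either of them in the void.

So the ordinary reading holds, and this is large, aggregated material. Discard the void fractions and take the two disc peaks forward in separate tubes.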